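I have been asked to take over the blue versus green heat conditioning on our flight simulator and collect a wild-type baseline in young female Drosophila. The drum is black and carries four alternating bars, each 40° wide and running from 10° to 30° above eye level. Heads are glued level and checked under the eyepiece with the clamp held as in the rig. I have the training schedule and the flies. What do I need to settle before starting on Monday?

I will keep the drum as it is and run the usual schedule. On black, color memory can fall to about zero when bars sit at or below the eye's equator, even though flies avoid the heat during training. An upturned head can drop raised bars into that region too. My bars are centered at +20° and the heads are level, so neither problem applies. I will punish blue in half the flies and green in the rest, then score the heat-off test as (safe time − punished time)/total time.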